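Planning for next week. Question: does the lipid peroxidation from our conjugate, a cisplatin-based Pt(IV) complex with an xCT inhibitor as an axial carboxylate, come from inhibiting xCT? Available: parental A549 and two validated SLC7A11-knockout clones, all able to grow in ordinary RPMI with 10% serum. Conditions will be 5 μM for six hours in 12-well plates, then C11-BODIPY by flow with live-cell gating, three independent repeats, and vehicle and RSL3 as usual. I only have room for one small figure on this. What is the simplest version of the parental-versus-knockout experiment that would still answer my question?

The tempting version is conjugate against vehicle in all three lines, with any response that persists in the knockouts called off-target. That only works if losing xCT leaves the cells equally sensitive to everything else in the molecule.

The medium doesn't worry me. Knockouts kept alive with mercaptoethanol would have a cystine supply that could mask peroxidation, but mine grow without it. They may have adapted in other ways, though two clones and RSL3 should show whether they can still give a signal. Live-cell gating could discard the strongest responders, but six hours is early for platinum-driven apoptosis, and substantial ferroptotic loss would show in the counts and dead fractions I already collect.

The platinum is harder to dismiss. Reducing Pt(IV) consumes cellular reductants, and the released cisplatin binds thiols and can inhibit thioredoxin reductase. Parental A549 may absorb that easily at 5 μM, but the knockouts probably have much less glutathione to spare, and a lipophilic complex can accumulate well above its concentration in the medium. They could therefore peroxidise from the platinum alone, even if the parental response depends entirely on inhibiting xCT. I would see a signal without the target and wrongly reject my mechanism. Would a flat knockout be any safer to read? Neither payload is released until Pt(IV) is reduced, and deleting the cystine importer could slow that step. Even a purely platinum-driven signal might then vanish while RSL3 still worked. Labs differ on which reductants matter, so this is a risk to check, and glutathione levels wouldn't settle it.

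I'll give all three lines vehicle, RSL3, conjugate and free cisplatin, which enters differently but needs no activation and should also expose platinum hypersensitivity. In parallel conjugate wells, I'll measure total platinum for uptake and its DNA-bound fraction for release. If both match across lines and RSL3 shows headroom, a lost response supports xCT dependence. If either falls in the clones, or they respond to cisplatin but not the conjugate, I'll leave the mechanism unassigned.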